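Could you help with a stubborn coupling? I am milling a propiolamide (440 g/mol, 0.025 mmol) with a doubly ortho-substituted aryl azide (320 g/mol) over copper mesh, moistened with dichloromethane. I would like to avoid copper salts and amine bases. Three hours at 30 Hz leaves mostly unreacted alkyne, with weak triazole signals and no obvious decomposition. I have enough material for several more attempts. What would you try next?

Add sodium ascorbate and allow 6–8 h. It is natural to leave a reductant out when starting from copper metal, but a short run without it can understate the attainable yield severalfold. It may free Cu(I) from surface oxides, although that is unproven.

1. Check your azide's thermal and impact stability. Remove any residual sodium azide, which forms explosive products with copper or dichloromethane.
2. Rinse the mesh with 1 M HCl, water and acetone. Dry it and cut 5 mm squares.
3. Charge a 1.5 mL steel jar with five 3 mm balls, 11 mg of alkyne, 12 mg of azide (1.5 equivalents), 5.0 mg of sodium ascorbate (1.0 equivalent) and 88 mg of mesh, which is eight times the alkyne's mass.
4. Add about 27 µL of dichloromethane, or 0.23 µL per milligram of solids including mesh. Neat milling would need its own test.
5. Prepare a control in the same way without ascorbate.
6. Mill at 30 Hz and determine conversion by NMR against an internal standard at 3, 6 and 8 h. Separate jars for each time avoid uneven sampling. Keep going while conversion climbs, since even with ascorbate you may have less than half of your eventual product at 3 h.
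7. Inspect the copper. Etching is a qualitative sign of activation, whereas fragmentation alone tells you little.
8. Rinse out with dichloromethane, wash with 1 M HCl, water and brine, and chromatograph.

This advice rests on very few substrates at milligram scale, and the copper loading is not optimized, so let your control show how much your pair benefits. If you also try a copper salt, compare it at equal times. For more material, scale up gradually in a larger, shielded jar and repeat the time course.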